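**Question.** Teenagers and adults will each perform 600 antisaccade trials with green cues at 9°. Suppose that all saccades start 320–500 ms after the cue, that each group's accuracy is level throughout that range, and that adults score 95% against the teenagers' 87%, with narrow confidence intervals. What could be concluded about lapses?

**Model answer.** Pooling responses made at different speeds is hazardous when accuracy changes with time, because groups may simply occupy different parts of one curve. Antisaccade averages can thus entangle lapses with timing and reflexive capture, which peaks near 100 ms under urgency and may come at 160–250 ms otherwise. Reports conflict, so one must check where each group's accuracy levels off.

The question supplies that check. Both groups are on a high plateau over the whole sampled range, so shifting responses within it would change neither score.

Percent correct can therefore be read as usual. Plateau errors mostly reflect lapses, and teenagers lapse more often, on about 13% of trials against 5% for adults.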